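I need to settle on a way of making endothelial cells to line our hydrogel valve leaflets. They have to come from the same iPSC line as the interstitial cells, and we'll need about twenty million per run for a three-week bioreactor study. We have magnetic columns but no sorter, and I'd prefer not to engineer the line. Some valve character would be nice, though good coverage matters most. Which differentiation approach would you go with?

I'd use CHIR99021 and BMP4 to make mesoderm, then VEGF and forskolin, followed by CD144 magnetic selection, along the lines of Patsch and colleagues (2015). It's quick, scales well and needs no engineering.

1. Seed single iPSCs on Matrigel at about 40,000 per cm² with 10 µM Y-27632.
2. The next day, switch to N2B27 with 6 to 8 µM CHIR99021 and 25 ng/mL BMP4 for three days. Titrate CHIR in a small pilot, since the optimum varies by line.
3. Give two days of StemPro-34 with 200 ng/mL VEGF-A and 2 µM forskolin, changed daily.
4. Strain the dissociated cells and select with CD144 beads. Aim for over 90 to 95% purity, using a second column if needed, because contaminants can take over in three weeks.
5. Expand on fibronectin in EGM-2 with 50 ng/mL VEGF and 10 µM SB431542 to limit mesenchymal drift, and use by passage three.

Start with two or three T175 flasks and adjust once you know your yield. I'd bank about thirty million cells per run to cover thawing and seeding losses.

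For coverage, coat the leaflets with fibronectin or collagen, or include RGD if the gel is nonadhesive. Seed each side in turn at around 100,000 cells per cm², allow two or three days for junctions to form, then ramp up flow gradually. Wash out SB431542 before coculture, since it also blocks TGFβ signalling in your interstitial cells. Test the shared medium on spare gel pieces for the full three weeks, checking VE-cadherin coverage at the end.

These will be generic endothelial cells, though flow and coculture may add some valve character. A route through cardiac progenitors to endocardial-like cells is better if valve-specific signalling or EndMT becomes your main readout, but expect more optimisation to reach these numbers. If your line differentiates poorly, transient ETV2 modified mRNA is a good fallback that leaves the genome untouched.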